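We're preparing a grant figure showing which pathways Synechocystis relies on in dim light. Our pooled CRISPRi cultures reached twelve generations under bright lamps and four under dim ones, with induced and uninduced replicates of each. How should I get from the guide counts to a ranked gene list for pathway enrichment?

Enrichment inherits any ranking bias, and nonlinear depletion can make per-generation scores falsely flag whole pathways. Check whether bright versus dim log2 fold changes are linear with slope three. If not, estimate doublings as n = m + log2((x + 0.5)/b), where m is generations, x induced counts per million, and b their uninduced mean. Apply cyclic LOESS across all induced samples, then convert the aligned n* into b × 2^(n* − m), rescaled to original depth and rounded. Rank by light-by-induction interaction, substituting induced generations if the threefold slope survives. This correction is little tested, so verify leading pathways with single knockdowns.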